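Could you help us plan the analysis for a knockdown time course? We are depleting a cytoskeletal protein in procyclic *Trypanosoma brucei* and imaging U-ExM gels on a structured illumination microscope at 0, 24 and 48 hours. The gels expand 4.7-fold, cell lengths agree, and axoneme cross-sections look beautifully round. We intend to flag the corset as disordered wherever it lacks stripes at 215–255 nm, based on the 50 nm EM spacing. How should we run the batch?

Measure the corset period before running anything, or you may flag healthy cells as disordered. Expect normal microtubules to lie around 300 nm apart, which corresponds to sixfold expansion. Your gel, length and axoneme checks cannot reveal this, since one structure does not calibrate another. The spacing is in the specimen, so a sharper microscope will see it too.

1. Begin with uninduced cells. Select roughly ten areas close to the coverslip where the array lies level, and make average projections of that layer alone.
2. Inspect their 2D Fourier spectra across the stripe direction, covering periods of about 190–470 nm. Convert the strongest band's edges with period = 1/frequency.
3. Back-transform the band and its complement separately. The microtubules should appear mainly in the former.
4. Build the batch window around your observed average and spread. Something like 240–380 nm is likely, but that guidance comes from limited sampling with one protocol.
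5. Repeat the wide search at both later times, keeping fixation and mounting identical, in case depletion alters spacing.
6. Give both the gel factor and the apparent corset factor, period/50 nm, in your results.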